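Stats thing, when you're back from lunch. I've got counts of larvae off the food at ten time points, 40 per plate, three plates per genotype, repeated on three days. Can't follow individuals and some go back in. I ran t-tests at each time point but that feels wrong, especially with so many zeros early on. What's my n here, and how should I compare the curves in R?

Your unit is the plate, so n is nine per genotype, blocked over three days. You're right about the t-tests, which multiply comparisons and handle proportions near zero badly. I'd fit a binomial mixed model, which doesn't need individual identities and allows for larvae returning.

With one row per plate per time point, unique plate IDs and day as a factor, load lme4 and splines and run:

`m <- glmer(cbind(off, 40 - off) ~ genotype * ns(time, 3) + day + (1 | plate) + (1 | obs), family = binomial, data = d)`

Here obs is a factor unique to each row, which absorbs extra variation. Fit m0 without genotype or its interaction, then use `anova(m0, m)` to test whether the curves differ. Use emmeans for contrasts at times chosen beforehand. If plates rise at different rates, add a random slope for scaled time. Early zeros are expected, but reduce the spline to two degrees of freedom if fitting fails.

For a simpler answer, average the fraction off across time for each plate and fit `lm(mean_off ~ genotype + day)`. That loses the timing but avoids the repeated measures problem. Either way, plot every plate by day first, since an effect that holds on all three days is much more convincing.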